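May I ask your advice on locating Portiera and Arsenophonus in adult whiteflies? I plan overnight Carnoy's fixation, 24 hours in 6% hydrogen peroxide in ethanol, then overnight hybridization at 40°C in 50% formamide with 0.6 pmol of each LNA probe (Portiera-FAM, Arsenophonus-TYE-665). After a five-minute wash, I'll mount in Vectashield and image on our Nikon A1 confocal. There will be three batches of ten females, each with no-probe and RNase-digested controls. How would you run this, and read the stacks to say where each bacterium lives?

I'd run it essentially as written, and I'd expect both bacteria in the abdominal bacteriocytes, with Portiera filling much of their cytoplasm and Arsenophonus, if your population carries it, forming smaller patches or rods among it. You may also see both in the bacteriocyte that enters each maturing egg.

The thing I'd think hardest about is autofluorescence, since cuticle and yolk can glow in the FAM channel and look like signal. But Carnoy's followed by a day in peroxide removes much of that, the far-red channel has little to begin with, and your no-probe females will show exactly what remains. The RNase controls will reveal any probe sticking to material other than RNA, including any left by the short wash. With abundant ribosomal RNA as the target and 50% formamide providing stringency, bacteriocytes should stand well clear of background, so I see no need to add anything.

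On the A1, I'd scan sequentially with the 488 nm and roughly 640 nm lines, and collect transmitted light for anatomy. Set power and gain just below saturation on a probed female, then keep them fixed for that batch and its controls. Survey each whole insect at low magnification, then take abdominal stacks at about one Airy unit, with steps of roughly 0.5–1 µm.

To read them, I'd find the Portiera signal first, because it marks the bacteriocytes, and then see where Arsenophonus lies relative to it. Use single slices and orthogonal views, since a projection can superimpose objects at different depths. Score each female for each bacterium inside bacteriocytes, in eggs and elsewhere. Call a site occupied when it has bacteria-shaped signal that is absent from both controls and recurs across your three batches.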